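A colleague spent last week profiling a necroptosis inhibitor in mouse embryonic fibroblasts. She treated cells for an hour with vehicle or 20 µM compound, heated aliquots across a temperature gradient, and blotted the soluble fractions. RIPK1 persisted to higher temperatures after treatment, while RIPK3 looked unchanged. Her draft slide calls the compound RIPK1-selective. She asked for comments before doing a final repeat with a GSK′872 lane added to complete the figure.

The blots support RIPK1 engagement but leave selectivity open. Adding GSK′872 is unlikely to help, because this known RIPK3 binder also leaves the endogenous protein's melting curve overlapping vehicle. Her compound could be binding just as invisibly.

She should spend that repeat on purified mouse RIPK3 kinase domain, where the reference works. She needs dye-based melting curves with compound titrated from 30 µM, followed by an ADP-detection activity assay, using GSK′872 at 30 and 1 µM respectively. If GSK′872 stabilizes and inhibits while her compound does neither, the slide can say "probably spares the RIPK3 kinase domain."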